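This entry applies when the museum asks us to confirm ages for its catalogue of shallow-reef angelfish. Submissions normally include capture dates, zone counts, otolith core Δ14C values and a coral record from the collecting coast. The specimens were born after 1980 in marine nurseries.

1. Measure Δ14C in 25 to 30 dated adult otolith edges spanning several regional sites and three decades, because their formation dates require no counts.
2. Regress these values on date and compare the coral's level and slope. Tightly fitting corals can run high even near rivers, so never infer the direction from location.
3. Divide the coral's excess by the annual decline. This shows how far matching cores are underaged, about two years per 5‰.
4. Confirm ages against the edge regression, since it reflects what local fish record.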